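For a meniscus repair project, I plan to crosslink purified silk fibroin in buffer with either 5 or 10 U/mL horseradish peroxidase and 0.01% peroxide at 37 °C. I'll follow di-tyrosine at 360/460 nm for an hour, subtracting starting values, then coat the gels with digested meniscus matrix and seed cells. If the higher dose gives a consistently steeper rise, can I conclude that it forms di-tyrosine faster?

Best answer: Subtracting a starting value is risky when another material glows in the same channel and changes during the reaction, because its loss gets deducted from your product. Meniscus matrix does this, dimming for about ten minutes with peroxidase and peroxide, and further with more peroxide. Blends containing it need matrix-only wells zeroed after the dip, and comparison with their summed components.

But the matrix has to be in the well during measurement, and yours arrives after the last reading. So yes, a steeper rise supports faster di-tyrosine formation. Read just before adding a negligible volume of peroxide, subtract that value from each later reading, and compare the early slopes across replicates.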